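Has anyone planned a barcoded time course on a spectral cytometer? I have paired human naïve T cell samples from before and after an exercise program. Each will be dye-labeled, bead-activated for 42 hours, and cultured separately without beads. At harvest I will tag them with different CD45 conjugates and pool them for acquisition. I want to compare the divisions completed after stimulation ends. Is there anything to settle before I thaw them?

Most people would first reach for IL-2-blocking antibodies in cytokine-free medium, to even out secretion between samples. Unfortunately, the resulting death empties the late barcode gates, where you need to read the plateau.

Include IL-2 at 31.6 U/mL alongside 5 µg/mL MQ1-17H12 (anti-IL-2) and 1 µg/mL basiliximab (anti-CD25). With both blockers present, this amount maintains viability without lengthening the burst, despite exceeding what they neutralize.

Transfer the cells into this medium after bead removal, two washes, and an initial count. Harvest daily for four days, taking absolute counts before pooling. For each barcode, divide live cells in generation i by 2^i, and use those cohort numbers as weights to average i. Compare each sample's highest average.

The supporting evidence is limited to one lab, so verify against blockers alone that late cohort totals rise while division and Myc decline stay alike. Use less cytokine if division increases. Also keep additive-free cultures, because this medium can hide survival differences that stem from IL-2 production.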